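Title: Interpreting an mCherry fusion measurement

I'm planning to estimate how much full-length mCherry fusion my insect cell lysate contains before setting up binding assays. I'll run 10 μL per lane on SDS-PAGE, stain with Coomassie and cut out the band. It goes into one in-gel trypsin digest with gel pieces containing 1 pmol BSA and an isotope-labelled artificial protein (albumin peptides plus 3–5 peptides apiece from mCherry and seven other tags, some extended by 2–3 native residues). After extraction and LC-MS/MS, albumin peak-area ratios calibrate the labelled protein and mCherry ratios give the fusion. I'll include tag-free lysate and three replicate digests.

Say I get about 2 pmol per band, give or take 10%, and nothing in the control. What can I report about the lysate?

The straightforward reading is 2 pmol per 10 μL, or about 0.2 μM fusion in what you loaded. The empty control shows that the signal does not come from insect cell proteins.

That estimate would be distorted if trypsin released the same peptide with very different efficiency from the fusion and the standard, where its neighbouring residues differ. There is little room for a large effect here, however. Both proteins are denatured and digested from gel pieces in one tube, and the native extensions reproduce the local cleavage sites where present. Once released, labelled and unlabelled peptides behave essentially identically. You also have 3–5 mCherry peptides, so one poorly cleaved site would stand out as a discordant ratio. Most would have to be biased in the same direction to shift the result substantially.

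The straightforward reading holds. Report approximately 0.2 μM full-length fusion, measured from the excised band, with about 10% variation between digests. Correct for any dilution with sample buffer, and use that concentration to plan your binding assays.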